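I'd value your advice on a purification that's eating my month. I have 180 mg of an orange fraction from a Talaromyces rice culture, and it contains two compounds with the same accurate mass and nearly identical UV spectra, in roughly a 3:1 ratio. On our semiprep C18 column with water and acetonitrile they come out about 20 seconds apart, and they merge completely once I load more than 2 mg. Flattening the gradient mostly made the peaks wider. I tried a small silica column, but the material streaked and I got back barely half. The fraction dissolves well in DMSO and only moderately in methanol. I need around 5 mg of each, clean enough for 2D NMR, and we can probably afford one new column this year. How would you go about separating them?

I'd change the selectivity, starting with methanol in place of acetonitrile, and spend the column money on a pentafluorophenyl (PFP) phase if that fails. First, though, collect a little of each peak and reinject it immediately and the next day. If both return to 3:1, they interconvert, and you should run the NMR on the mixture.

Scout at analytical scale with 0.1 percent formic acid, since the streaking suggests acidic or chelating compounds. Run isocratically, adjusting the methanol until they elute at about five to ten times the void time. Borrow PFP and biphenyl or phenyl-hexyl columns if you can, as these often resolve isomers, then buy the winner in 10 × 250 mm and run it at about 4 mL/min.

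The DMSO may be contributing to the merging, so dissolve at around 100 mg/mL if possible and inject only 20 to 30 µL. You needn't load more than 2 mg. If the pair makes up most of the fraction, twenty stacked injections contain up to 10 mg of the minor compound, enough to cut conservatively and rerun the overlap.

Should nothing improve the gap, take front and tail cuts on your C18 and repurify them, or ask a neighbouring lab to try a chiral column, which often separates diastereomers too. Avoid ammonium buffers and keep fractions cool and dark, because orange Talaromyces pigments are often azaphilones, which react with ammonia and amines.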